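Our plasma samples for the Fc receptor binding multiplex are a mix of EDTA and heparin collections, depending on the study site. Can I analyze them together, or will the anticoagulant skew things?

You can probably analyze them together. Antibody binding assays generally tolerate both anticoagulants, and at typical dilutions of 1:100 or more, followed by a wash before the Fc receptor is added, little of either remains. Fc gamma receptor binding doesn't need calcium, so chelation isn't a concern. The bigger difficulty is that anticoagulant tracks with site, so you can't separate its effect from differences in population or handling.

I'd run a small bridging comparison using both tube types drawn together from six to ten donors with a range of responses. Test at your study dilutions and look for a consistent offset for each antigen and receptor. Agreement within your usual replicate variation is enough to pool. Watch heparin-binding antigens in particular, since heparin could compete with antibodies there. If paired draws aren't possible, spike each anticoagulant into aliquots of the same sera at collection-tube concentrations.

For the study itself, spin thawed samples to clear fibrin, mix sites and groups across plates, and put the same reference pool on each. Include site as a covariate, which also absorbs a consistent anticoagulant offset.

If you find a substantial bias, compare groups within each site and combine those estimates. Check the sample list first, though, because if one study group is all EDTA and another all heparin, statistical adjustment can't separate the two effects.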